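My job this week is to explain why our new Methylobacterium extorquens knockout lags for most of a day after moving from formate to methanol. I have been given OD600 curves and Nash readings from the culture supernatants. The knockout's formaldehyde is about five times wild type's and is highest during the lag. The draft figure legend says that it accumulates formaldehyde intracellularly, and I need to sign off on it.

Readings like these arise when overloaded cells overflow, but also when cells with normal pools leak. The timing cannot tell me which, so I have to look inside.

I'll start knockout and wild type at OD600 0.2, then collect pellets and colony counts every two hours until growth resumes. After removing all medium, I'll bead-beat, assay with Purpald, and multiply lysate concentration by the ratio of resuspension volume to total cell volume. The legend stays only if the knockout's pool exceeds wild type's, and I'll suggest toxicity only if viability also falls.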